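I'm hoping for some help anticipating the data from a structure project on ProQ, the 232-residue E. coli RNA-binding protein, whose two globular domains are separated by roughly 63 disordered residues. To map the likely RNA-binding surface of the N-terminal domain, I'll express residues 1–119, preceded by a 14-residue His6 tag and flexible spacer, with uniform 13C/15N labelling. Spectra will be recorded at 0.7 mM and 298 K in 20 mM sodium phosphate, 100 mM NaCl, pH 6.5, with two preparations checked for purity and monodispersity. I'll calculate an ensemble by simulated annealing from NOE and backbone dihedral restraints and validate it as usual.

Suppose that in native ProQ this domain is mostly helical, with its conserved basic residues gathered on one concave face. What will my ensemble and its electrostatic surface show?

Let's sketch what NOE-based structure determination was built for: small, soluble proteins with one stable fold and a core full of close proton contacts. Our construct has 133 residues, roughly 15 kDa, and is double-labelled and checked for monodispersity. Its size and our buffer suit the method well.

The method also assumes that the piece we study folds as it does in the whole protein. Could cutting at 119 break that assumption? We would have to remove part of the core or an essential contact with the other domain. But we are keeping a FinO-like globular domain and cutting around the start of a long disordered linker, an arrangement that favours independent folding. We might fray the last few residues or lose transient contacts, but neither should rearrange a whole face. The tag sits on a flexible spacer and is similarly unlikely to reshape the core.

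Now let's draw the surface. NOEs define buried side chains well, whereas exposed lysines and arginines move and have few restraints. Their tips will therefore scatter between models. To erase a basic patch, however, we would have to move whole helices, since the backbone determines which face those residues occupy. The tag's histidines will be partly protonated at pH 6.5 and could add a stray patch wherever the calculation happens to leave them, so we omit the tag from the electrostatics and compare several models.

We should get a well-converged, mostly helical core, with a backbone spread of roughly 0.5–1 Å over the ordered residues, looser loops and ends, and a tag splayed in many directions. The concave face should show a consistent positive patch containing the conserved basic residues, as in native ProQ. That gives us a sound candidate RNA-binding surface, which an RNA titration or mutagenesis could then test.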